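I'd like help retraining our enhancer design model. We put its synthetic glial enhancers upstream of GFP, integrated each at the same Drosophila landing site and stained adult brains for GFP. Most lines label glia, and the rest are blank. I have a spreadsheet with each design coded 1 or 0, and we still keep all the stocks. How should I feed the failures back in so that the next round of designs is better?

Establish what each zero means before training on it. A line whose glia are missing or have changed identity can be blank even with a working enhancer. The common landing site, correct inserts and bright sister lines cannot exclude this, so your model could learn to avoid functional sequences.

1. Stain about ten age-matched brains per blank line for GFP and the endogenous glial marker Repo, in separate channels. Include a bright line to show the normal Repo pattern.
2. Keep the 0 only where Repo looks normal and GFP is undetectable. GFP in Repo-positive cells earns a 1.
3. Where both are missing, recode the design as inconclusive. Restain if there is no Repo signal anywhere, and follow up with a second glial marker and an independent transformant.
4. Retrain on the resolved labels. List the inconclusive designs separately, since they may conceal a harmful phenotype, although missing Repo proves neither cell death nor that the design is responsible.

When comparing design rounds, divide active lines by all lines tested, including those withheld from training.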